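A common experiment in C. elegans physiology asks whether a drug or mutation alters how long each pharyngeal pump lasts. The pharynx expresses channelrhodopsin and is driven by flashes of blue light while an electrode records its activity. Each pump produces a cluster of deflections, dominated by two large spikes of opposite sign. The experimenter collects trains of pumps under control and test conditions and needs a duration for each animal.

Three spikes matter. E marks contraction onset, the large opposite R marks corpus repolarization, and the small, later r marks terminal bulb repolarization. Because AutoEPG finds r unreliably, duration is customarily given as E-to-R, which stops before the pump does. The L-type antagonist nemadipine-A, for example, can lengthen paced wild-type pumps measured to r without clearly changing E-to-R. Choosing the endpoint is therefore the most important decision.

1. Pace at 1 Hz with 10–35 ms pulses, since rates near 4 Hz can hide most of a difference. Record before and after treatment if possible, and drop the first five pumps of every train.
2. Locate the E peak about 8 ms after light onset, avoiding the earlier photocurrent peak.
3. Use software for E and R, but score r manually, blind to treatment. Seek a small, recurring deflection with R's polarity, searching all the way to the next pump.
4. Enter an unclear r as missing, and never replace it with R. Give each group's scorable fraction, because unequal visibility can introduce bias.
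5. Calculate full duration as t(r) − t(E). Also report t(R) − t(E) for corpus timing, and use t(r) − t(R) to help locate changes.
6. Compare per-animal summaries with two-sided tests. An antagonist can lengthen or shorten pumps, depending on genotype.

Evidence for a missed effect rests on one drug and on traces with visible r, and laboratories disagree, so verify it in your own preparation. Immobilize worms on 10% agarose with polystyrene beads, film them during pacing, and draw a kymograph along the grinder's path. Movement onset to maximal displacement corresponds to E-to-r. At 20 frames per second, resolution is only 50 ms, so average many pumps or film faster. Until you have scored r or filmed, confine conclusions to E-to-R.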